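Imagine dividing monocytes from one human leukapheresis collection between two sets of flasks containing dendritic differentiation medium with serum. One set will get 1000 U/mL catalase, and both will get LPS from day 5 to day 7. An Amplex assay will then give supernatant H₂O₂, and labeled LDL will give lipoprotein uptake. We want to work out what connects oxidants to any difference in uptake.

A quick analysis would blame increased uptake on oxidant depletion within the cells. Yet Amplex samples only the medium, giving M = treated/control H₂O₂. The interior requires its own ratio from the same flasks, C = treated/control CellROX signal. Here M is about two-thirds, while C is about 1.6, likely reflecting increased production. M therefore cannot substitute for C. Linking C to uptake requires lowering it, so give both sets vehicle, 20 nM MitoQ or 10 µM diphenyleneiodonium. When the signal and the excess uptake fall together in viable cells, conclude that intracellular oxidants contribute.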